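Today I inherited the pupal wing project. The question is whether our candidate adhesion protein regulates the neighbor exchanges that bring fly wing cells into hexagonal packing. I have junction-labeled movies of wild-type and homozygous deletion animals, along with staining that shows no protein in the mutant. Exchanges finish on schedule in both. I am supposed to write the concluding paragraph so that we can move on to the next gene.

What have these movies actually tested? Every cell lost the protein together. If junctions win or lose by relative adhesion, the contest could end as usual, however clean the deletion is.

I need neighbors that differ, so I will induce small, marked FLP/FRT clones of this deletion. For each quartet, I will record the genotypes of the separating pair, the joining pair and the cells around them, since the protein could act at the quartet's rim. Above all, I must keep those positions apart, and separate one mutant partner from two. An overall average could bury the only sensitive arrangement.

Once wild-type exchanges have finished, I will call each quartet unchanged, stuck at a four-way vertex, completed or missorted. Each class gets its own fraction, defective over scored, to set against wild-type quartets in that wing and against the homozygote. Failures concentrated in mixed groups would suggest sensitivity to imbalance, without proving that natural imbalances drive packing.

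For now, my paragraph will say that exchange survives uniform loss and that unequal loss awaits testing.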